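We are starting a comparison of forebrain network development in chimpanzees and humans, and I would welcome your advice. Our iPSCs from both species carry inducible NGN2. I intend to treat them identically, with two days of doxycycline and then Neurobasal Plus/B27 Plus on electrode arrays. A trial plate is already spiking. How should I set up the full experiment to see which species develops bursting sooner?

First make sure that both species yield forebrain neurons. Otherwise, a difference in regional identity could masquerade as a difference in maturation, and spiking would not expose it.

Your most important change is to **keep Plus out of the first week on the arrays**. At that age it can redirect neurons toward posterior identity, even after forebrain patterning. Use regular Neurobasal and B27 without vitamin A, then move to Plus seven days after replating, replacing half every four to five days.

That alone will not create forebrain cells. Before induction, give six days of LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM). Confirm PAX6 and FOXG1 with scant SOX10, wash, and start your two days of doxycycline (2 µg/mL).

These timings come from limited human work and may not transfer to chimpanzee cells. In each species, run parallel wells with Plus from replating, after a week, or omitted. Look for abundant FOXG1 and TBR1 and low HOXA1 at two weeks. Once identities match, follow bursting for seven weeks or longer.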